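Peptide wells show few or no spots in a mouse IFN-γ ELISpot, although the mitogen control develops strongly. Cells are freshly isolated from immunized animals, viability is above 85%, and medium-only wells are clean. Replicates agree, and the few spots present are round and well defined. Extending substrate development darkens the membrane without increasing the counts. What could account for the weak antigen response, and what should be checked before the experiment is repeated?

The likeliest explanation is that too few peptide-specific, IFN-γ-producing cells reached the wells, usually because of weak priming or the timing or site of harvest. The strong mitogen response and well-formed spots show that detection works, so longer development won't help.

Review the immunization first. Peptide alone, alum or incomplete Freund's adjuvant often gives little IFN-γ. A typical stronger regimen is 50 to 100 µg peptide with CFA or CpG, sampling draining nodes as well as spleen at day 8 to 12, or about a week after a boost.

Next, consider the peptide. Confirm that it matches the immunogen and the strain's MHC, and check the dilution calculation and stock for precipitate. Make a fresh DMSO stock and test 0.1, 1 and 10 µg/mL, keeping DMSO below 0.5%. After whole-protein immunization, a predicted peptide may simply not be a natural epitope.

The culture may also be too sparse, since mitogens work at densities where antigen recall fails. Try 250,000 and 500,000 cells per well, undisturbed for 18 to 24 hours, or up to 48 for weak CD4 responses. Purified T cells need added antigen-presenting cells.

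Before repeating everything, run one plate from two or three mice, comparing old peptide, fresh peptide and the whole immunogen. Include a known recall antigen, such as PPD if you used CFA. If only fresh peptide works, replace the stock. If whole protein works but neither peptide does, screen overlapping peptides. If only PPD works, priming against your antigen was poor, and if all fail, revisit the injection and cell density.

Save supernatants from parallel cultures for IL-2, IL-5 and IL-17, which can reveal a response that IFN-γ misses. For very rare cells, fall back on a week of expansion with peptide and IL-2, accepting that counts will no longer reflect the original frequency. If you immunized with whole bacteria, even a real CD4 epitope may have too few responders to detect. In that case, try priming with the peptide to expand them, then recall separately with peptide and whole killed bacteria to test natural processing, comparing against adjuvant-only mice.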